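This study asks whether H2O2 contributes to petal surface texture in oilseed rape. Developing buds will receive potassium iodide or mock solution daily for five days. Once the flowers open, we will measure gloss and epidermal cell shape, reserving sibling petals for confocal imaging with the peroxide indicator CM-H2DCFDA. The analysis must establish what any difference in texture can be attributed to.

Repeated iodide dosing can raise superoxide while lowering H2O2, as staining of mature Arabidopsis petals indicates. Peroxide imaging alone would miss this, so we will stain half the reserved petals for superoxide with dihydroethidium (40 µM, 30 minutes). We will fix that dye's gain on treated petals, which may be brighter. For each dye, we will divide background-subtracted treated intensity by its mock counterpart. Because findings vary among laboratories and tissues, we will test the direction in rape. If superoxide rises, we will not assign texture differences solely to H2O2 loss.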